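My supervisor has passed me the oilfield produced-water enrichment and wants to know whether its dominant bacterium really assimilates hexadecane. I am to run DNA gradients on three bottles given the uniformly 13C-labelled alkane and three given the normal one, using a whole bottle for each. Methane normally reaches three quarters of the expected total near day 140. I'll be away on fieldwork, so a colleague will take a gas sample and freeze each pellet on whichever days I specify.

The natural move is to write "day 140" on all six bottles and enjoy having triplicates. After all, 13C usually changes reaction rates by mere percent. But cultures like this can need about half as long again on fully labelled hexadecane. I could come home to almost no heavy DNA and wrongly dismiss our bacterium.

With nobody tracking methane, I should spend my replicates on covering time. The normal bottles can sit close together, on days 126, 140 and 161. The labelled ones must reach much further, so I'll use 1.05, 1.4 and 1.7 times the usual duration, giving days 147, 196 and 238. I'll keep the shelf until day 280.

My colleague should also sample a substrate-free bottle at each visit. Net methane divided by 12.25 times the hexadecane added, in moles, will tell me which bottles got equally far. Those are the ones whose heavy fractions I'll compare, remembering that cross-feeding blurs any that have finished.

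Little is known about this delay, and our enrichment might escape it. The day 147 reading will show me.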